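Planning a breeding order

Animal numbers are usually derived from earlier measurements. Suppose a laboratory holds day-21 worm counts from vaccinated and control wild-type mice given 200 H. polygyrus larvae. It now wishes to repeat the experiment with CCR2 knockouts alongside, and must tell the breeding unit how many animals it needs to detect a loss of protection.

Power the experiment to compare the two vaccinated groups, retaining wild-type controls to demonstrate infection. A calculation built on the four-group interaction assumes everyone reaches necropsy. Yet unvaccinated knockouts may suffer fatal bowel haemorrhage 7–9 days after challenge, while vaccinated ones live and reject the parasite. Breeding extras cannot rescue a group that is lost entirely.

As the risk is not well quantified, budget for a small pilot with humane endpoints, plus matched animals for sampling on days 5–6 should deaths occur. Record survival as an outcome in every group.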